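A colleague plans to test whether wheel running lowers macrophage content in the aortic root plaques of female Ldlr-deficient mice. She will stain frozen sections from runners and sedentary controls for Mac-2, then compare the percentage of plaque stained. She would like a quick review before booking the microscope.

Mac-2 signal comes only from where galectin-3 is present, and many CD68-positive plaque cells lack it. Their share shifts with lesion stage and some interventions, which could distort a comparison. In mice, this is established for brachiocephalic plaques of fat-fed Apoe-deficient males, so she must check her own model.

She should co-stain both markers and compare CD68 content and the Mac-2-positive share of CD68 cells separately. Unless that share is high and similar between groups, with few cells positive only for Mac-2, she should report each marker by name, calling neither a macrophage total.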